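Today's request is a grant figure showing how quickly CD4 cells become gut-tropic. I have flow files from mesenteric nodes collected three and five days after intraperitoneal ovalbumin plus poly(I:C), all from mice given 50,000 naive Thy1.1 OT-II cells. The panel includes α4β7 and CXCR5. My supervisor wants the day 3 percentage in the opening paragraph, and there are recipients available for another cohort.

First I need day 3 nodes from mice given only 5,000 cells, immunized alongside 50,000- and 200,000-cell recipients. Both bigger inputs inflate early α4β7 positivity, the reverse of what rivalry for dendritic cells predicts. I'll estimate the inflation as high-dose percentage minus low-dose percentage, with a confidence interval, then repeat on day 5, when it should have vanished. That later agreement cannot vouch for our early number. Nor can CXCR5 frequency or relative egress, which show no detectable response to dose. The grant should quote the early value with its transfer size.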